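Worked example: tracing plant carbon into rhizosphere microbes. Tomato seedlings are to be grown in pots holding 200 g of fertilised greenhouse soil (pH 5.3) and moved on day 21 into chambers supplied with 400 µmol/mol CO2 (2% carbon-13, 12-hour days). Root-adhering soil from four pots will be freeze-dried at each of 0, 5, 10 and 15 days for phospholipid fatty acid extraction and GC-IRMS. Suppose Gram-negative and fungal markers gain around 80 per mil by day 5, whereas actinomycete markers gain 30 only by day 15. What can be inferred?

Recent plant carbon reaches the Gram-negative bacteria and fungi quickly, while actinomycetes incorporate it more slowly and as a smaller share of their membrane carbon.

Air with 2% carbon-13 is roughly 800 per mil above natural abundance, and new photosynthate will carry about that enrichment. A gain of 80 per mil therefore means that roughly 10% of the marker carbon came from new photosynthate by day 5. A gain of 30 corresponds to roughly 4% by day 15. Both are well above GC-IRMS error, which is around 1 per mil.

Could the microbes instead have fixed the labelled CO2 themselves? Heterotrophs typically obtain only a few percent of their carbon that way. Even at 5%, complete lipid replacement using undiluted chamber CO2 would give only about 40 per mil. In practice, replacement over five days is partial, and respiration usually raises pore CO2 to several times the chamber concentration, diluting the incoming label. That leaves a rough contribution of a few per mil. Autotrophic nitrifiers make up little of the biomass, and algae are confined to the lit surface. Direct fixation is thus too small to explain the pattern.

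The early labelling identifies Gram-negative bacteria and fungi as rapid users of root-derived carbon. The later, weaker actinomycete signal fits slower growth, greater reliance on older soil organic matter, or uptake of plant carbon already processed by other microbes.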